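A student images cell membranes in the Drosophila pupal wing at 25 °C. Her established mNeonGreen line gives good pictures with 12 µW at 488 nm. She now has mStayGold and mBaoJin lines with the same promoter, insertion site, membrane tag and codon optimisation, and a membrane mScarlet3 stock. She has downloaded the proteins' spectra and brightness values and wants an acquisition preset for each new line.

Question 1: Can she calculate the presets from her downloads?

No, because those values omit protein folding, maturation and turnover in tissue. One-day zebrafish embryos given codon-optimised membrane-reporter mRNA illustrate the gap. There, mStayGold is no brighter than mNeonGreen, mBaoJin is weaker, and StayGold-E138D reaches about half. Even a hedged calculation can supply only half the necessary light. Transgenic flies may rank differently, so she must measure.

Question 2: How does she obtain each preset?

She crosses the same mScarlet3 reference into all three lines and images about 20 pupae each, three fields apiece, with constant settings. She subtracts laser-off backgrounds and averages green/red per animal. B is a candidate's mean divided by the mNeonGreen mean, and the preset is 12 µW/B below saturation. If B were 0.6, she would use 20 µW and confirm normal raw signal.

Question 3: Why switch if the power does not drop?

These proteins generally bleach more slowly. She should verify this over several hundred frames at equal starting signal, since equal power favours the dimmer protein.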